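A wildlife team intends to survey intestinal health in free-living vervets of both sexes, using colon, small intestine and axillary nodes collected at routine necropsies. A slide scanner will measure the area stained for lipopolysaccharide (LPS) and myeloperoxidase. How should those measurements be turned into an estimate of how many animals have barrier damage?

The usual approach counts animals above a macaque cutoff, which assumes that normal tissue contributes little stain. For either marker, write S = B + D, where S is the measured area, B is the healthy baseline and D is the departure from it. A cutoff on S tracks D across populations only if B is similar.

Yet B can be large. In one captive population of adult male green monkeys, it equals the total in some chronically SIV-infected rhesus, despite mostly intact epithelium and almost unstained nodes. That may not carry over to wild vervets, females or small intestine, so B must be measured locally.

Estimate it for each segment from SIV-negative vervets without evident disease, averaging lamina propria positive area over 9–12 random 200× fields per animal. Then calculate D = S − B.

Subtraction hides anything already present in the reference animals. Therefore, also trace the percentage of epithelial length lacking claudin-3 in 3–4 stitched 100× composites, and stain gut and node for LPS-core and E. coli. Count cases on the combined weight of D, breaks and spread.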